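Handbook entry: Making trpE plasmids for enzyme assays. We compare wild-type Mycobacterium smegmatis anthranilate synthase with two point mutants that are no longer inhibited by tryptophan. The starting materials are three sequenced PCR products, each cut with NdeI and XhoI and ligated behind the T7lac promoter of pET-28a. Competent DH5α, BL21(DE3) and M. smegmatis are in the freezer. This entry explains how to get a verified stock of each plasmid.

1. Transform all three ligations into DH5α as usual. Feedback-resistant trpE can fail to clone when a promoter such as hsp60 expresses it in E. coli, which calls for direct electroporation into mycobacteria. DH5α lacks T7 RNA polymerase, so these genes stay essentially silent.
2. Select on kanamycin and miniprep a few colonies each, since directional cloning keeps background low.
3. Sequence the promoter and whole insert to confirm each allele.
4. Move verified plasmids into BL21(DE3), which supplies the polymerase, and induce only when you want protein.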